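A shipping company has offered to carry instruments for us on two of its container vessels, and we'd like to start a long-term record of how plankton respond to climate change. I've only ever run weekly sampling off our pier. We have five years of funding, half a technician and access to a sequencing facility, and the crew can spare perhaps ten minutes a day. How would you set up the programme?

I'd run one simple, repeatable transect, starting on one ship and adding the second after a year. Five years will give you a baseline, while detecting climate trends takes decades, so design something cheap enough to continue. Ask which vessel is likeliest to stay on its route, because route changes can look just like ecological change, and a drift into cooler water can hide decades of warming. Before linking plankton trends to regional warming, check in a gridded temperature product that the places and months you sampled have the same trend as the whole region.

- For plankton, I'd tow a Continuous Plankton Recorder monthly. It works at merchant ship speeds, needs crew mainly for launch and recovery, and makes your data comparable with decades of records. Talk to the CPR Survey at the Marine Biological Association about towing arrangements, and budget for contracted analysis, which would swamp half a technician.
- Log position, temperature, salinity, chlorophyll fluorescence and flow automatically every minute. Put a temperature probe at the intake, since pipes warm the water. Clean the system monthly in port and calibrate annually.
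- For DNA, use an automated sampler to filter 1 to 2 litres through 0.22 micron cartridges at six to ten fixed positions monthly, with preservative or storage at -80°C. Sequence 18S and 16S amplicons in batches with blanks and a mock community, and treat reads as relative composition.
- Limit daily crew work to checking flow and leaks, and have the system send status reports ashore.

If towing is refused, or small plankton are your main interest, the flow-through system and DNA make a good programme alone. If an autosampler is too expensive, send someone aboard quarterly. Imaging instruments give excellent detail, but I'd only add one with a dedicated technician.

Use the first six months as a pilot, and start marine engineering approvals and permits for sampling in foreign waters now, including any Nagoya Protocol requirements. Archive duplicate filters, overlap old and new methods for a year whenever you change them, and reserve about a fifth of the budget for repairs and data management. Keep your pier series going too, as it is free of route drift and its weekly sampling will show what monthly crossings miss.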